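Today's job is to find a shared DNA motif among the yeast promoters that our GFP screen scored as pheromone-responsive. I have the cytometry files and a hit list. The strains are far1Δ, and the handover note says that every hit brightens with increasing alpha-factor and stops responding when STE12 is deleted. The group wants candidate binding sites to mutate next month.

The motif search depends on that list being right. Pheromone can lift reporter per cell roughly three- to fourfold under any promoter, even without Far1. That lift also follows dose and requires Ste12, so neither check establishes regulation.

I'll subtract treatment-matched autofluorescence, divide by linear side scatter, and recompute treated-to-untreated ratios. Matched PGK1 and TDH3 promoter reporters, treated alongside, must come out near one before I trust this correction. Only hits that remain clearly above one, with mRNA confirmation, will enter the search. Otherwise, I could be seeking motifs in unregulated promoters.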